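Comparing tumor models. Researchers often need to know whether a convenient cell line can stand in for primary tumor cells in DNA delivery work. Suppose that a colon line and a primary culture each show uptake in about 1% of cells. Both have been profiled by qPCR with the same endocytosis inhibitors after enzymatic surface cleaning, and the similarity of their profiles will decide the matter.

Differing profiles may merely reflect differing fragility. A drug can apparently let DNA leak into one culture's noncompetent majority, lifting readings as much as thirtyfold despite cleaning, while sparing the other.

Before judging the substitute, expose each culture to drug, labeled DNA and impermeant dye together. Multiply the number of newly leaky cells per competent cell by their relative DNA brightness. Compare profiles only at doses where this product lies well beneath the fractional inhibition of interest in both cultures. Support for this precaution is indirect, so verify cell integrity under the microscope.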